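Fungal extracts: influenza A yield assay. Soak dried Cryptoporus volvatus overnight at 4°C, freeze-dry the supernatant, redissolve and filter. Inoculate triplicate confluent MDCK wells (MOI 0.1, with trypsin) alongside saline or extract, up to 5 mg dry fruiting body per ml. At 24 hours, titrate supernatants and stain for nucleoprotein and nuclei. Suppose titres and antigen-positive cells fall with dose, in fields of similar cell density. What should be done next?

Let's start with what the two readouts tell us together. At MOI 0.1, roughly a tenth of the cells are infected initially, and 24 hours allows several rounds of spread. Lower titres with fewer nucleoprotein-positive cells mean that less infection occurred in the wells. Extract carried into the titration could not explain the staining.

We should ask whether a crude extract is simply poisoning the cells. To explain a substantial fall in yield through cell loss, it would have to remove much of the monolayer, and we would see sparse fields or condensed nuclei. Instead, density is similar while the infected fraction falls. Subtler metabolic stress is possible, but nothing here points to it, and our top dose refers to starting fruiting body, of which only a fraction dissolves in cold water. Toxicity is therefore an unlikely main explanation.

We should also think about the trypsin, because mushrooms can contain water-soluble protease inhibitors, and spread depends on trypsin cleaving haemagglutinin. The extract would have to neutralise most of the added enzyme. That is feasible with only micrograms per millilitre present, but we have no evidence that this species does so. It is a candidate mechanism for the inhibition, and the natural next experiment can distinguish it.

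So we take the result as dose-dependent inhibition of influenza A growth in these cultures and move on to finding the affected step. We run a single-cycle time-of-addition experiment, treating the inoculum alone, or the cells before, during or after adsorption, and score nucleoprotein at about 6 to 8 hours and yield at about 8 to 12. We omit trypsin during that cycle and activate the progeny after dilution for titration, so any remaining inhibition is independent of trypsin. Alongside, we measure viability in uninfected cells to put a number on selectivity, then use the assay to guide fractionation.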